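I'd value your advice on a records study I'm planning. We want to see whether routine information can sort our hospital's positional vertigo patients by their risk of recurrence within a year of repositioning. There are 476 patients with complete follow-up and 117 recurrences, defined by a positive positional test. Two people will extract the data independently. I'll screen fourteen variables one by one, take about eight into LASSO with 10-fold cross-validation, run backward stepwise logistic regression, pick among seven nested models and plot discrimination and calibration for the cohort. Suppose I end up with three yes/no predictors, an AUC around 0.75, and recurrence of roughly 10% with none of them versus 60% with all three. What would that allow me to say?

The main thing to weigh is that the same patients will be used to choose the predictors, fit them and judge the result. That flatters performance, and cross-validating the LASSO step doesn't account for the screening before it or the selection after it. The question is whether chance could produce much of the separation you describe.

You have 117 recurrences for fourteen candidates, or about eight per candidate, which is modest but workable. An AUC of 0.75 in this cohort would have a 95% interval of roughly 0.70 to 0.80. Searching fourteen useless variables would typically yield something around 0.55 to 0.60, well short of that. With a real signal of this strength, I would expect optimism of a few hundredths, leaving an AUC of roughly 0.71 to 0.73. The extreme risks would probably move a little towards your overall rate of 25%, but a large gap would remain. Overfitting should therefore trim the figures without changing your conclusion.

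You can put a number on this by bootstrapping the whole procedure, including the initial screen, and reporting the corrected AUC and calibration slope. Give counts and confidence intervals for each risk group too, since the group with all three predictors may be small. Another sample might swap one predictor for a correlated one while sorting patients about as well.

You could say that three routinely recorded features sort your hospital's patients into meaningfully different risks of recurrence within a year, with moderate discrimination. In this cohort, about one in ten with none of the features had a recurrence, compared with about six in ten with all three. That supports a simple risk grouping for counselling and planning follow-up locally, with testing in new patients needed before those percentages are treated as settled or applied elsewhere.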